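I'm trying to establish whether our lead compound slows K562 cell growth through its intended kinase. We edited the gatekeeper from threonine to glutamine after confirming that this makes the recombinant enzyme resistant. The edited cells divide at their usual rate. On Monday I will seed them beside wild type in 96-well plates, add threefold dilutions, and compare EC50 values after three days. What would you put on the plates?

Add a selective inhibitor of the likeliest backup kinase, a second target inhibitor that spares it and that your mutant enzyme resists, and an unrelated drug. Beforehand, compare both enzymes' phosphorylation of a separate substrate, drug-free and at equal amounts.

Cells may divide normally on half the activity by using a backup. If your lead hits that too, EC50(mutant)/EC50(wild type) can fall to one or below. Hypersensitivity to only your lead and the backup inhibitor suggests this confounding, without proving your target. The supporting evidence is narrow, so see whether restoring full activity removes the hypersensitivity.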